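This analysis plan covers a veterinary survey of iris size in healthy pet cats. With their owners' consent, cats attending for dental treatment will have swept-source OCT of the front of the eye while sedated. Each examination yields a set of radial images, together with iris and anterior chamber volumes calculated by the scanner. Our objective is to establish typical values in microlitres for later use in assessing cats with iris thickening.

Before summarising, we will redraw iris boundaries on every slice to reach the ciliary body junction and the pupil margin, obtain a second reader's agreement, and recalculate volumes. Automatic boundaries often stop short at both ends despite good image quality, which would set the normal range too low. The root takes priority because peripheral tissue weighs most. Human irises can read about 7-10% small, with chambers only about 1% large, but feline errors may differ. We will therefore borrow no human offset and will report our own differences before and after editing.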